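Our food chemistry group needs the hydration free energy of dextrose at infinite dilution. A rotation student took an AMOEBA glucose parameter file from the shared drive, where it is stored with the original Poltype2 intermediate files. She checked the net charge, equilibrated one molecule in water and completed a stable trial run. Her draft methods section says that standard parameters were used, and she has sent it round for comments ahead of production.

First compare the hydroxyl oxygen quadrupoles in that file with the unscaled values, and bring them back to full strength. If the ratio is 0.7, divide every component by 0.7, and do likewise for 0.6. Do not introduce any hydrogen scaling.

"Standard" usually means that this reduction has already happened. It was devised for small alcohols, where it remains appropriate. Glucose has five hydroxyls, and weakening them all removes about 5 kcal/mol of favorable hydration. A stable trajectory will not reveal the problem, and neither will the hydration-shell structure, which hardly changes.

With the file corrected, she should simulate each anomer in triplicate and report 0.36 ΔG(α) + 0.64 ΔG(β). The usual target is about −25.5 kcal/mol, but it is insecure because the vapor pressure is so low. As a second test, diffusion at 0.1 mol/kg should approach 6.6 × 10⁻¹⁰ m²/s after finite-size correction.

She should label the new file for use below about 0.5 mol/kg. In a thick syrup, expect it to roughly halve diffusion that was already too slow.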